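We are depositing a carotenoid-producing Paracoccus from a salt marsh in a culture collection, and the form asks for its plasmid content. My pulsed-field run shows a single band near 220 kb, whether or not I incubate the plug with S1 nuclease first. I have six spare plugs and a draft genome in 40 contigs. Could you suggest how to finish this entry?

The usual reading is "one linear plasmid," but that overlooks any circle near 220 kb that remains in the well until S1 sends it to the same position. Your count is a minimum.

Make a specific Southern probe for every candidate replicon in the draft, and transfer both lanes with their wells. One probe marking both bands, with another shifting from well to band, reveals two plasmids.

Before entering "linear," digest with a single cutter well away from the putative ends, since circles sometimes migrate untreated. Expect two shorter fragments if linear and one full-length fragment if circular.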